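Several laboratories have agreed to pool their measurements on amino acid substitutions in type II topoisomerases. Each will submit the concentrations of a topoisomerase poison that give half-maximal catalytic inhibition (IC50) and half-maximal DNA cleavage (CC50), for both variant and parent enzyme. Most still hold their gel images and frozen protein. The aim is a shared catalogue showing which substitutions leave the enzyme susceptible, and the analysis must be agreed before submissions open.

**Required data.** Contributors will also supply unscaled cleavage measurements. CC50 marks the halfway point of an enzyme's own response, however small, and a drug can inhibit catalysis while trapping few complexes. A substitution can thus abolish most drug-induced breakage while leaving IC50 unchanged and lowering CC50.

**Eligibility.** Variant and parent must have been titrated to saturation at matched enzyme and DNA concentrations. Drug-free activity must be documented so that weak preparations are not catalogued as resistant. Purely catalytic inhibitors fall outside this plan.

**Quantification.** We will measure linear plasmid for drugs inducing double-stranded breaks and nicked plasmid for those inducing single-stranded breaks, as a percentage of input DNA. Curves submitted with their maxima set to 100% will be requantified from the images.

**Model.** Each replicate will be fitted to cleavage = baseline + A × c^h / (CC50^h + c^h), with drug concentration c, Hill slope h and net maximal cleavage A. Every enzyme will have its own drug-free baseline, since background of up to 10–15% could disguise a very weak response.

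**Main comparison.** We will tabulate A(variant)/A(parent) with a confidence interval from replicates. Where A is small, CC50 will carry no weight, as its error may exceed its value.

**Categories.** Entries with both plateau and potency preserved will be listed as sensitive. A markedly lower plateau or higher CC50 will be listed as supporting biochemical resistance. Losses of around five- to eightfold will serve as a guide to a marked fall, and lesser losses will be listed as partial responses. Entries with normal midpoints but no recoverable plateau will read "potency retained, classification undetermined".

**Limitations.** No cutoff has been validated, and the evidence covers only a few bacterial enzymes and two drug classes. Where possible, we will compare entries with the responses of otherwise identical cells, noting any second sensitive target that could conceal resistance.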